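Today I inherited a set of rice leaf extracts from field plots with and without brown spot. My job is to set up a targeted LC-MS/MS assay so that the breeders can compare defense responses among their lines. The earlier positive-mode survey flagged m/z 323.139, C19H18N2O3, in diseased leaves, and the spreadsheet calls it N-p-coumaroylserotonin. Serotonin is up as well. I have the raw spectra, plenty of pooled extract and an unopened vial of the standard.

Tuning on the vial would be quickest, and the name is plausible for rice. But nothing in the spreadsheet tells me how the oxygens are divided between the halves of the amide. In beer from Fusarium culmorum-infected malt, a feature with this formula rises with serotonin and looks broadly like coumaroylserotonin, yet gives 131.050 rather than 147.044 because the extra oxygen is on its amine. That knowledge comes from a narrow range of material and cannot decide what is in rice. It does mean I could build an excellent assay that misses my peak.

First, and above all, I will find the acyl ion in the leaf spectrum and subtract it from 323.139. If it is 147.044, the remaining 176.095 fits coumaroyl with serotonin. If it is 131.049, the remaining 192.090 fits cinnamoyl with oxygenated serotonin or an isomer. If it is 163.039, the remaining 160.100 fits caffeoyl with tryptamine.

Next I will build the transition around whichever ion is there and optimize collision energies on diseased-leaf extract. For cinnamoyl, that means 323.1 → 131.05, with 103.05 and 77.04 as candidate qualifiers. I will keep 323.1 → 147.04 throughout development, since both isomers could be present.

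Then I will search for other compounds sharing the acyl ion. A feature at 307.144 giving 131.050 and an amine ion at 177.103, through loss of 130.042, would suggest cinnamoylserotonin and support a cinnamoyl family.

After that I will spike the pool with the standard. Coelution with matching fragments would let me calibrate normally, while a separate peak with a different acyl ion would exclude the spreadsheet's name.

Finally, I will check that my transitions coincide with the survey peak and are higher in diseased than healthy leaves. If the compound is the cinnamoyl isomer, the breeders will get relative responses for a putative oxygenated cinnamoyl-serotonin derivative, with no claim about where the amine's oxygens sit.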